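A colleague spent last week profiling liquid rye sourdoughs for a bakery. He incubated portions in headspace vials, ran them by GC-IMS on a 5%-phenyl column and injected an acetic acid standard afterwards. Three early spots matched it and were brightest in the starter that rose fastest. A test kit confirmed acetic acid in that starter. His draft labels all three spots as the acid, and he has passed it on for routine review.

These labels need more support. A yeast-rich starter can contain ethyl acetate and diacetyl, which on some setups jointly mimic those three spots. The kit cannot show that IMS sees the acid, which in dairy can remain invisible at roughly 700 mg/L. However, findings vary by lab, and a sufficiently acidic dough could give real acid peaks, so he needs to check directly.

I request two additions. He should run both aroma compounds, the acid and ethanol in separate vials to locate any overlaps. Above all, he should measure a comparable rye ferment with little yeast activity and at least as much assayed acid, or spike his dough with acid at unchanged pH.

Should the spots fail to appear or brighten, he should report the acid from the kit and provisionally rename only spots matching the aroma standards. GC-MS scanning low enough to capture m/z 43 and 45 would strengthen this.

If diacetyl coincides with the acid, he can try a polar column or a drift tube near 120 °C, if rated for it. He should then recheck each standard and an ethanol-rich dough.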